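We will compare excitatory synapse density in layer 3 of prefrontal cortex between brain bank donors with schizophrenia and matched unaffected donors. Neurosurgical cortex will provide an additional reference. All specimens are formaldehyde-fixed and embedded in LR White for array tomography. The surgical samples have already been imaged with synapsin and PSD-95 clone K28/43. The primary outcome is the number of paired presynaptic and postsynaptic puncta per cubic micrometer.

The PSD-95 antibody will be selected on the brain bank tissue before any groups are compared. Despite its performance in surgical specimens, K28/43 yields sparse, essentially nonspecific labeling in autopsy cortex processed the same way. Retaining it would create an enormous false deficit.

1. K28/77 will be the lead candidate, with siblings K28/74 and K28/37 as alternatives. Should they fail, we will obtain further siblings, including archived clones, before altering fixation or removing resin. Blot performance will not qualify a clone.

2. If candidates number in the dozens, we will transfect roughly half of a COS-1 culture with PSD-95 plus a marker, and pellet, fix and embed it like the cortex three days later. Sections of 400 nm will be stained in 96-well plates. Clones scoring at least 2 on a 0 to 4 scale for selective labeling of marked cells will advance.

3. Because cells do not model postmortem change, the deciding titration will use serial 70 nm sections from several donors in each group, co-labeled with synapsin and an independent PSD-95 antibody. Puncta should usually occupy at least two sections, appose synapsin, and spare nuclei and inhibitory synapses. Lipofuscin will be masked.

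4. Synapses will be defined by the reference marker. Ranking will weigh sensitivity, calculated as detected synapses divided by volume, together with specificity, calculated as detected synapses divided by all candidate puncta.

5. One clone will serve all cohorts, so fresh surgical sections will be stained with it. Any reduction must be reproduced with a second clone before biological interpretation.

Support for these clones in autopsy tissue is qualitative and sparse, and the influence of postmortem interval is unknown. We will inspect labeling across our own intervals and apply no correction factor. Since working clones may not reach surgical densities, conclusions about diagnosis will rest on the two autopsy groups.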